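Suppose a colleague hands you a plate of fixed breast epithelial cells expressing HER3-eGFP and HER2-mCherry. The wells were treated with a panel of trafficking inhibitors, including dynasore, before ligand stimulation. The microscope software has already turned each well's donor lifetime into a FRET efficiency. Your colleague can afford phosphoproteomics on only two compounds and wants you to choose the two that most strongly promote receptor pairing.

Before you sort that column, ask where the photons came from. The software treats every shortening as energy transfer, so a fluorescent compound can win your ranking without touching a receptor. Dynasore emits in green and red. It can persist through fixation, permeabilisation, borohydride and rinsing, then fill the mountant. An eGFP lifetime of two nanoseconds can appear to be well under one, suggesting efficiencies several times what you would expect from receptor dimers.

Could you just use donor-only cells given the same drug? Consider the mixture: mean lifetime is approximately (1 − f)τcell + fτdrug, with f the fraction of photons from the compound. Dim cells have a larger f, and so do quenched donors. Your reference and sample therefore carry different errors.

First, for every compound and vehicle, take empty wells, untransfected cells and donor-only cells through to mounting. Image both channels at the screen's settings, after the same delay.

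Second, view the raw images. Haze between cells is a warning, and masking hides it. A shortened donor-only lifetime is another.

Third, estimate f by dividing the counts the drug adds to untransfected cells by total counts in expressing cells. Keep a compound only if its predicted bias is much smaller than the differences you are ranking.

Fourth, mark wells dominated by drug light as unmeasurable, and revisit those targets with knockdown or a clean inhibitor.

Fifth, for the remaining compounds, calculate E = 1 − τDA/τD using each row's lifetimes with and without acceptor.

Sixth, if you can, excite the donor with polarised light and measure acceptor anisotropy. Real FRET lowers it, whereas immobilised dye can raise it. Use only its direction.

Finally, confirm that your candidates affect receptor trafficking as intended, and choose your two. The evidence on dynasore is narrow and comes from fixed cells, so your own blanks must settle what happens at your dose.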